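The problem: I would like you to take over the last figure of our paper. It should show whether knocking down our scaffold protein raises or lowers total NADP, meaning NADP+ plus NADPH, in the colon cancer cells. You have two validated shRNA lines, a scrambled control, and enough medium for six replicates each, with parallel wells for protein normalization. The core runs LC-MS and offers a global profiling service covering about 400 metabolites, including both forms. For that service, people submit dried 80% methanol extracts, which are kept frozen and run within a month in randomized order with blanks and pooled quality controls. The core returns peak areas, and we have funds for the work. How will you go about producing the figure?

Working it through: The number on the figure will be NADP+ plus NADPH per milligram of protein. If I use the profiling service, each form has to be extracted, survive drying and storage, and ionize, and then I have to add two peak areas. Could that sum move while the true total stays put?

Instrument drift could move it, but randomized order and pooled controls deal with that. Different cell numbers could too, but I have the parallel protein wells. An off-target effect is unlikely to be shared by two validated hairpins.

The addition itself is harder to defend. The two forms need not give the same area per mole, and the core returns no concentrations. I also know that NADPH is fragile, and drying and storage can both oxidize it and degrade it into products that neither peak counts. Suppose a mole of NADPH ends up giving a third of the signal of a mole of NADP+. A cell that goes from 80 percent reduced to 60 percent reduced would then show nearly 30 percent more total with no change in its pool. Both hairpins would agree, the replicates would be tight, and the pooled controls would look fine, having suffered the same losses. A redox shift is quite plausible after a knockdown, so I risk reporting the wrong direction.

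Would standards rescue the service? They would correct the response, but not material already lost. I need a measurement that counts both forms equally, and an enzymatic cycling assay does that, because it turns each molecule over repeatedly whichever form it started in. Oxidation during handling then stops mattering, although destruction still does.

So I will skip the profiling and run a total NADP cycling assay on fresh, cold lysates the same day, with six replicates per line and a standard curve. First I will spike NADP+ and NADPH separately into control and knockdown samples at lysis to confirm similar recovery. I will plot picomoles per milligram of protein for each hairpin beside scrambled, and I am fairly confident that this will give the true direction.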